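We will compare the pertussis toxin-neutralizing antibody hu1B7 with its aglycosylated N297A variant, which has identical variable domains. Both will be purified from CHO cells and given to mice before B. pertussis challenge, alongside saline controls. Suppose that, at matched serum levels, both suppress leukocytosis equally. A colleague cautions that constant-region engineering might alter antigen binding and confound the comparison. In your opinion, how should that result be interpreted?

Let's draw the antibody with its toxin-binding arms at the top and residue 297 down in the Fc. Removing that glycan greatly reduces Fcγ receptor and C1q engagement while largely preserving FcRn recycling, and we have matched serum levels anyway.

Could the change reach the binding sites? Constant regions can sometimes influence affinity, but here the variable domains and the rest of each Fab are unchanged, with the mutation beyond the hinge, so we expect little shift. Now let's ask what would be needed to fool us. Weaker binding would make the variant worse, which cannot explain equal protection. Binding would have to improve by just enough to offset a real loss of Fc function, and that is an unlikely coincidence.

We might also be dosing high enough to hide a modest Fc contribution. That limits claims about equal potency at lower doses, but it would still show that protection is achievable without normal effector function.

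So, provided the saline mice develop leukocytosis, we should conclude that hu1B7 does not need glycan-dependent Fc effector functions to suppress it at this exposure, with direct toxin neutralization the likely mechanism. The binding concern does not undermine that reading. Bacterial clearance remains a separate question.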